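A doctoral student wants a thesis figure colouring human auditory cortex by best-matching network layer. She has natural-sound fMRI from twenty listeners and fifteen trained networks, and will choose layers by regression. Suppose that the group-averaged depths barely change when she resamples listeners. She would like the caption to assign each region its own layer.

Does that stability justify the caption?

No. In auditory fMRI, regression and representational similarity analysis each replicate closely across groups, yet their layer choices agree only weakly. Resampling cannot reveal this.

What should she compute?

She should assign depths with both metrics. Across network-region pairs, she should correlate them between listener halves, then between metrics. Agreement well below both reliabilities shows method dependence.

What belongs in the chapter?

She should show both maps and claim only their shared ordering, which may simply be that non-primary regions match deeper layers than primary cortex.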